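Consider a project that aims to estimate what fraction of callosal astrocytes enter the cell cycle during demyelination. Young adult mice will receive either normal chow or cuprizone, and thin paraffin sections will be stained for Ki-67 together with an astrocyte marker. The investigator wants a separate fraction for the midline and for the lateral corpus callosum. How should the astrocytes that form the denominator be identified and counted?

Most people would first try S100B, because its compact cell bodies are easy to match to Ki-67-positive nuclei. In this material, however, S100B can miss a third or more of GFAP-positive cells in the lateral callosum while labeling nearly all of them at the midline. This happens in both untreated and demyelinating mice. A lateral fraction based on S100B omits those cells, and one cannot assume that they divide at the same rate as the rest. They may be a distinct subpopulation, although faint staining and the assignment of GFAP processes to the wrong nuclei are also possible.

Choose the marker by its local coverage, and proceed as follows.

1. Fix the sampling positions in advance, and keep midline and lateral counts separate.
2. Stain for GFAP at 1:200 with Ki-67 and DAPI. GFAP detects the lateral cells that S100B misses, so this step matters most.
3. For each mouse and subregion, divide the number of cells positive for both GFAP and Ki-67 by the number positive for GFAP. Describe this as a fraction of GFAP-positive cells, since GFAP's own lateral coverage is not established.
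4. If you also use S100B, check for labeled oligodendrocytes. The first remedy to try is a co-stain with a broad oligodendroglial marker. Excluding them does not recover unlabeled astrocytes.
5. Before relying on S100B alone, co-stain about three mice per group for S100B, GFAP and DAPI, ideally adding SOX9 or ALDH1L1. In blinded z-stacks taken with identical settings, count confirmed astrocyte cell bodies lacking S100B, with the midline as a positive control.

The size of the gap may change with the antibody or preparation, so never use it as a correction factor. Keep S100B if it misses few astrocytes in every group, or correct the scoring and keep it if the gap appears only in two dimensions. Otherwise, base the fractions on GFAP.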